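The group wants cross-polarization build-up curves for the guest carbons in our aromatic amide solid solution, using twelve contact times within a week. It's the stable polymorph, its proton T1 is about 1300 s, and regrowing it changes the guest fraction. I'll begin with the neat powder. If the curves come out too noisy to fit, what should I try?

A series divides an already small supply of scans. Where every repeat needs a long recovery, each point gets little averaging and fitted parameters become unreliable. I'd have about thirty scans per contact time, and could mistake scatter for differences between carbons.

The wait itself can be cut without solvent. Milling in copper(II) chloride can leave this polymorph intact with a T1 near 1 s, probably because spin diffusion couples the bulk to the copper. I'll ball-mill a portion dry with 1.6 mol% of the anhydrous salt at 30 Hz for 30 minutes, verify that the powder pattern is unchanged, and recycle at 1.3 times the remeasured T1. Copper might also alter relaxation during contact, so I'll compare the strong host peaks' curves with those from untreated powder before interpreting the guest's.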